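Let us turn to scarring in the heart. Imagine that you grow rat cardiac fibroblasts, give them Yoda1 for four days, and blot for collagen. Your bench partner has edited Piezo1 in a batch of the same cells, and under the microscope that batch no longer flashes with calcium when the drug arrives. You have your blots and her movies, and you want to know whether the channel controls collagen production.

Would her cells lose the collagen response? Quite possibly, since even four-day effects often disappear with the channel. But minutes of imaging cannot exclude other routes operating over days. Findings vary among laboratories, so you must check.

Blot edited and control cells, with drug and vehicle, in three independent experiments. Divide the knockout's log fold change by the control's. Provided controls respond strongly, zero indicates complete dependence and one indicates independence. Repeat for every marker. Is any leftover response off-target? You need validated null clones to decide, because her batch may hide functional cells.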